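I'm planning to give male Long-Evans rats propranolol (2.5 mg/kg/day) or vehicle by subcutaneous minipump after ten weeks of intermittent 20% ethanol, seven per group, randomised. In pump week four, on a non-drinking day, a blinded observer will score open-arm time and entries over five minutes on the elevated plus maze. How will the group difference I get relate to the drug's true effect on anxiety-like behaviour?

Let's start with what could separate our groups besides anxiety. Both get ethanol, surgery and a pump, and we have randomised and blinded, so those shouldn't favour either side.

Could propranolol just make the rats move less? That would cut open-arm entries, but 2.5 mg/kg spread over a day is a modest exposure, and marked sedation is unlikely. We can check closed-arm entries and express open-arm entries as a fraction of the total.

Could withdrawal differ? We are testing on a non-drinking day, so time since the last bottle matters, but a shared schedule balances it. If propranolol changes drinking and thereby anxiety, that is part of its total effect in these rats.

That leaves sampling noise. With seven per group, our difference has a standard error of about 0.53 between-rat standard deviations. If open-arm time has a standard deviation of, say, 30 seconds, the 95% interval is roughly ±35 seconds.

So we should get an essentially unbiased but imprecise estimate of the effect at this dose and time point. It could fall on either side of the truth, and only a large effect, roughly 1.6 standard deviations, would be detected reliably. A nonsignificant difference would leave a moderate effect quite possible.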